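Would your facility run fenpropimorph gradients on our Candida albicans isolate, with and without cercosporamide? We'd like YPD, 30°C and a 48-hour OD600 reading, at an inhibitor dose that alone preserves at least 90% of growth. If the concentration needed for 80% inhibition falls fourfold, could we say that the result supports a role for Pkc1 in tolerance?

The inhibitor's own toxicity wouldn't explain that shift, given how little your dose affects growth.

The design does combine a probe with a drug, and such tests mislead when the probe counteracts its partner. That requires an incompatible pair. With terbinafine, cercosporamide can conceal Pkc1's contribution, possibly by an inactivating interaction, so staurosporine is used there. Your partner drug is fenpropimorph, which targets the same pathway but which cercosporamide is known to enhance.

We'll therefore run it as requested. We'll subtract blanks, divide each reading by its matching fenpropimorph-free control, and report both endpoints. If the fourfold drop appears, you can describe it as pharmacological support for Pkc1 involvement in fenpropimorph tolerance.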